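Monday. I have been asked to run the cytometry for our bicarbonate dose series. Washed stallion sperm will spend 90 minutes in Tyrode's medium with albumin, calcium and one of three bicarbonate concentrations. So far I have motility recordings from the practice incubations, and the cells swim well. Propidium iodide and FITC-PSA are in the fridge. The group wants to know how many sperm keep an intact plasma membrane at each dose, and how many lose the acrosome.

These percentages come from gated single cells, but in this medium motile sperm stick head to head and get excluded. Staining live could therefore understate membrane integrity by 20–30 percentage points and inflate total acrosome reaction.

I will measure motility on a separate aliquot, apply fixable viability dye for 30 minutes, and fix in 2% paraformaldehyde. Only then will I wash, disperse with 1% Triton X-100 followed by Accumax, and add PSA, since dispersal damages live membranes. Percent intact minus percent motile should be near zero or positive. Otherwise, I will look for remaining clumps.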